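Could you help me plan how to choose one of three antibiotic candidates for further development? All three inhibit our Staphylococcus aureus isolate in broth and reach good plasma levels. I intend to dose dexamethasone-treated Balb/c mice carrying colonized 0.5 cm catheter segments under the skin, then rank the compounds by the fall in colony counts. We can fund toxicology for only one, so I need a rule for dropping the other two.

Colony counts from intact catheter segments under mouse skin can make an active antibiotic look ineffective. Vancomycin can fail against S. aureus in whole tubes while reducing it on segments split lengthwise, although nobody has established that the splitting is responsible. A ranking based only on whole tubes could therefore cost you a useful compound. Settle the implant form first.

Take segments from a single batch and open half of them lengthwise, through every channel, before they meet bacteria. Coat them all overnight in fetal bovine serum. Inoculate at 10⁶ cells/mL for 90 minutes at 37°C, rinse, and plate spares to verify even attachment.

Every animal should carry both forms in separate pockets, with the open lumen of each split segment facing down onto tissue. Start dosing when untreated counts level off, at about day 3. You need five groups of several mice: vehicle, each of the three candidates, and a reference. Vancomycin at 55 mg/kg intraperitoneally, twice daily for five days, will serve. Keep the infection to S. aureus alone.

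Record plugging and orientation as you recover the segments. Average log10 CFU per mouse for each form, then calculate the vehicle group mean minus each treated group mean. Run the pilot a second time so that one unusual run does not choose your compound.

Assess each candidate separately. One that moves neither form needs its dose, the isolate's susceptibility and biofilm tolerance checked before you drop it. If every responding candidate does similarly on both forms, rank them on intact segments. If any does clearly better on split segments, compare all three on that form, and state whether lower vehicle counts there might have made the infection easier to treat. In that case, send forward the compound with the best repeatable reduction, describing it as active against tissue-exposed biofilm.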